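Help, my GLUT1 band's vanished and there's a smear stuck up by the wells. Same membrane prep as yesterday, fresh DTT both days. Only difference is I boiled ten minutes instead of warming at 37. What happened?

Boiling almost certainly aggregated it. GLUT1 has twelve hydrophobic transmembrane helices that stick together when heated, even in SDS, and the aggregates barely enter the gel. DTT can't prevent that.

1. Take an unboiled aliquot of the prep, which should be fine, and add sample buffer to a final 2% SDS and 50 to 100 mM DTT.
2. Warm at 37 °C for 15 to 30 minutes, or repeat yesterday's exact timing.
3. Spin briefly at room temperature and load the supernatant. Expect a broad band around 45 to 55 kDa because of glycosylation.

If you only have boiled material, try adding urea to 6 to 8 M at room temperature, but recovery is often poor and I wouldn't quantify it. If another target needs boiling, split the sample before heating.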